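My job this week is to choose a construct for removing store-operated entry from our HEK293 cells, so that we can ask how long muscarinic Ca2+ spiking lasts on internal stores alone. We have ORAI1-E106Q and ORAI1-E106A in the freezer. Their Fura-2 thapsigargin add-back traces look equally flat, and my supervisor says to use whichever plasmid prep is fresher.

Matching traces can conceal unequal blocks. Either mutant may permit oscillations, apparently through influx beneath the dye's detection limit, and E106Q tends to inhibit less in HEK293. Its ability to largely silence HSG salivary cells doesn't guarantee anything for mine.

Before claiming "stores alone," I'll compare both constructs at similar expression against ORAI triple knockouts, using 10 µM carbachol and 2 mM Ca2+. True zero entry should allow a few spikes at most. If mutant spiking lasts longer and 5 µM Gd3+ ends it, Ca2+ was probably still getting in.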